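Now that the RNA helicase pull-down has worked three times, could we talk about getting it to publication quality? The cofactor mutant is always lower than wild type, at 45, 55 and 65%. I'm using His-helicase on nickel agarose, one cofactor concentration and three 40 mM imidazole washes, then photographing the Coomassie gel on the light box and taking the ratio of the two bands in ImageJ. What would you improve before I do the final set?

The biggest improvement would be a cofactor titration. Your reduction is consistent, but 55% at one concentration could reflect either a modest affinity change or a large one masked by near-saturation. Pilot six twofold or threefold steps, mostly below your present concentration, with as little helicase as you can quantify and both cofactors on the same gel.

For the final set, I'd also tighten these things:

- Use a gel imager or transmission scanner and save unsaturated TIFFs, since uneven lighting and camera processing distort ratios. Include a dilution series to check linearity, and switch to a fluorescent stain if bands are faint.
- Show inputs and bead-only controls for both cofactors, and subtract background binding.
- Add a helicase-only lane, and keep your band ratio only if helicase recovery is independent of cofactor. Bound cofactor may help retain helicase through imidazole washes, in which case the ratio would understate the mutant's defect. If recovery shifts consistently with dose or variant, compare background-subtracted cofactor at fixed helicase input and plot recovered helicase separately.
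- Keep your washes, but time them identically, because complexes dissociate during washing.
- Keep the nucleotide state fixed, and check once with RNase that copurifying RNA isn't bridging the proteins.

Run three independent repeats, ideally including a second prep of each cofactor, and plot every point beside a representative gel. Avoid setting wild type to 100% in each repeat before statistical testing, as that erases its variance. If you want to quote a true Kd, add fluorescence anisotropy or ITC.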